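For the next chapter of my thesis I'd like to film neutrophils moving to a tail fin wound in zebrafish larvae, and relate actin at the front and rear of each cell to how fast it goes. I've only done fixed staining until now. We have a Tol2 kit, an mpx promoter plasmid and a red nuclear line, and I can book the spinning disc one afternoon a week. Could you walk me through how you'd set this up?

I'd build mpx:Lifeact-GFP in Tol2, film mosaic injected larvae first, and raise their siblings for a stable line. Mosaics give you isolated cells within days, while founders take about three months. Ask around before cloning, as similar lines exist. Add cytoplasmic mCherry, through a 2A peptide or a second construct, so that you can correct for cell thickness. Your nuclear line helps tracking if it labels neutrophils specifically, but a ubiquitous one will clutter the red channel.

Inject about 1 nl containing 25 pg of plasmid and 25 to 50 pg of transposase mRNA at the one-cell stage. Keep embryos at 28.5°C and time them to be 3 days old on your microscope afternoon. That morning, pick healthy larvae with several moderately bright neutrophils, since high Lifeact levels can alter movement.

Anaesthetise in 160 to 200 mg/l buffered tricaine and cut the fin with a fresh scalpel just beyond the notochord, without nicking it. Mount six to eight larvae on their sides against a glass-bottomed dish in 0.8 to 1% low-melting agarose, and cover with tricaine medium. Include an unwounded control.

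Start 20 to 30 minutes after wounding and film for one to two hours at 28°C. Use 20x every 30 to 60 seconds for your first session to confirm recruitment. For actin, use 40x water immersion, 1.5 to 2 µm steps and a stack every 10 to 15 seconds, which limits you to one or two larvae at a time. Keep the laser low, and reduce it if cells round up.

Track with TrackMate, divide each cell into front and rear thirds along its direction of travel, and compare their background-subtracted green-to-red ratios with speed. Analyse cells before they stop at the wound, and treat larvae as your replicates, aiming for 10 to 15 across three clutches. Lifeact emphasises the dynamic front, so if the rear is too faint, try UtrCH-GFP, which favours stable rear actin. Whichever you use, compare speeds with neutrophils carrying only the red label, filmed at the same interval, since a reporter may change speed even when the actin looks normal.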